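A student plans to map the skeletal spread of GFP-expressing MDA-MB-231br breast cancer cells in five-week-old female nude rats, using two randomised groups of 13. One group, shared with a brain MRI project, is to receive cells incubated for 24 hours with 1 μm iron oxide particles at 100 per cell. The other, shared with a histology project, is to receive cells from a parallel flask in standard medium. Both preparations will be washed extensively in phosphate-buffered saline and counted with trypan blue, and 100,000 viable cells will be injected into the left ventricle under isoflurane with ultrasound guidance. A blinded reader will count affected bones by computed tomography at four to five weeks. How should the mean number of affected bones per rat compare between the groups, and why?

If this comparison ended up misleading, I'd look first at what trypan blue can't see. It shows that membranes are intact, but not that a cell can survive the circulation, lodge in marrow and grow. Could the iron load impair those steps? A hundred 1 μm spheres occupy about 50 femtolitres, roughly 2 to 3% of the cell's volume, even if all are taken up. The iron in such particles is generally polymer-encased and well tolerated by these cells. It is also divided among daughters, leaving about one particle per cell after six or seven divisions, long before a lesion is visible. Changing the bone count appreciably would need a substantial early loss of colony-forming cells, and I see little reason to expect that at this load.

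I'd next suspect the suspension, since leftover particles or clumps could alter where cells lodge. Extensive washing removes most free particles, those remaining are much smaller than capillaries, and clumping would be apparent during counting. Both groups get the same viable dose, with ultrasound confirming delivery to the ventricle.

Finally, could iron distort the readout? CT detects bone destruction here, and at most about ten micrograms of iron, roughly estimated and dispersed through a whole rat, would neither mimic nor conceal it. The brain-seeking line can still colonise bone after intracardiac injection, and its tropism is the same in both groups.

I expect the mean number of affected bones to be about the same in the two groups, with any gap reflecting ordinary variation between rats. Seeding depends on the cell line, viable dose, route and host, all of which are matched, while the particles act as an essentially passive label that dilutes as the tumours grow.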